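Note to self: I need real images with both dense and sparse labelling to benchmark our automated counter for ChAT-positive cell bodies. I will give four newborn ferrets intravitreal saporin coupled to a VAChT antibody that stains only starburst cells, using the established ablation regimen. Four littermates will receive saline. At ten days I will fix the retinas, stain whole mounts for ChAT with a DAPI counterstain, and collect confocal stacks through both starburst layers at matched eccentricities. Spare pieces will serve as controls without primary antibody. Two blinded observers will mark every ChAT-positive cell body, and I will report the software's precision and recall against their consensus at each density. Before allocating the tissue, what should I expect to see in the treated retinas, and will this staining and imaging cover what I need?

Saporin kills cells that internalize it by inactivating their ribosomes, and the antibody directs it to starburst cells, which are the retina's cholinergic neurons. With an established regimen and ten days for it to act, I should lose many ChAT-positive cell bodies from both the inner nuclear and ganglion cell layers. An intravitreal injection need not spread evenly, so depletion may vary within and between eyes. That would give me a useful range of densities.

A surviving cell could make too little ChAT to be seen, and I would be unable to distinguish that from its death. This would matter if I were measuring ablation. Here, though, the software and the observers examine the same images, and a cell with no label is absent for both. The same reasoning applies if some other cell type expresses ChAT at this age, because my target is ChAT-positive cell bodies, whatever their identity.

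What about bright objects that are not labelled cells? Dying neurons leave fragments, phagocytes can autofluoresce, and my secondary antibody might recognize leftover injected antibody. Treated pieces stained without primary will reveal the last two, while DAPI lets the observers require an intact nucleus within a stained body. If the software counts debris that they reject, that is a real false positive and belongs in the benchmark. Faint survivors may be harder to agree on, but a blinded consensus is a reasonable standard for them.

Stacks through both layers keep me from mistaking a missed focal plane for a sparse field, and matched eccentricities account for the normal density gradient. Sparse fields will contribute fewer cells, so their estimates will be less precise, but whole mounts offer plenty of area.

I expect a dense, regular mosaic in the controls and substantially fewer, probably patchy, labelled cells with a thinned plexus in the treated retinas. I am confident of the direction, though less sure of the extent. The staining and imaging cover what I need, and I will allocate the tissue as planned.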